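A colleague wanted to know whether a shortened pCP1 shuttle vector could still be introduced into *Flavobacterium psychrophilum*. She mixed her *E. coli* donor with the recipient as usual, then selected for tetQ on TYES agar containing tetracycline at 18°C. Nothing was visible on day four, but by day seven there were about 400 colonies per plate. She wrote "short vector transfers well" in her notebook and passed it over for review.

Plates like these can arise when tetracycline fails to hold back the recipients, which form hundreds of colonies by days 6–7 whether or not the donor carries anything. Her conclusion is therefore unsupported, although the vector may work. She should put aac(6′)-aph(2″) in place of the tetQ coding sequence and select with 10 µg/mL gentamicin, where true transconjugants take about 3–4 days. An otherwise identical mating without plasmid should yield nothing. She needs that check because experience beyond one strain is lacking. Restreaking and plasmid extraction will then settle her question.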